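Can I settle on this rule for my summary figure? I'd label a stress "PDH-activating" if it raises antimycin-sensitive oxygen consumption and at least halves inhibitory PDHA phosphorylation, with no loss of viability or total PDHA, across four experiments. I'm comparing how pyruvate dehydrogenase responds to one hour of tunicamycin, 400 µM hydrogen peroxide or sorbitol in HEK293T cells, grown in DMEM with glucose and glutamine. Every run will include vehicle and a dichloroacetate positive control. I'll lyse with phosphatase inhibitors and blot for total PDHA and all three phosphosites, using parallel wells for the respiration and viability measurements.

Antimycin-sensitive oxygen consumption adds together respiration from every fuel, and these cells have glutamine as well as glucose. Glutamine enters the TCA cycle as alpha-ketoglutarate and can support respiration without passing through PDH. A stress that raises ATP demand or proton leak could therefore increase oxygen consumption while PDH flux stays flat or falls.

Requiring dephosphorylation would help if all dephosphorylated PDH were equally active, but the complex also needs working E2 and E3 subunits. Peroxide can inhibit the PDH kinases, lowering phosphorylation, and can also oxidatively modify the lipoyl groups needed for catalysis. At 400 µM, there is a real risk of a dephosphorylated but impaired enzyme in cells respiring on glutamine, although findings on this vary from lab to lab. Peroxide might instead suppress respiration overall, but the rule has no way to catch the misleading case. It could also miss a true switch toward pyruvate that leaves total respiration unchanged.

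The other concerns are covered. Blotting all three sites avoids letting one stand for the rest, phosphatase inhibitors limit phosphate loss during lysis, and total PDHA and viability exclude protein loss and cell death. Dichloroacetate shows that the assays respond when an undamaged complex is activated, though it cannot show that the complex still works under stress.

I would base the label on carbon passing through PDH. In parallel wells, give a short pulse of uniformly labeled carbon-13 glucose at the end of the hour, sampling before citrate labeling plateaus, and include vehicle and dichloroacetate. Measure M+2 citrate relative to M+3 pyruvate, so that altered glycolytic labeling is not mistaken for a PDH effect. Call a stress PDH-activating if that ratio rises reproducibly, with the blots and respiration as supporting evidence. If phosphorylation falls without that rise, label it "reduced PDHA phosphorylation."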